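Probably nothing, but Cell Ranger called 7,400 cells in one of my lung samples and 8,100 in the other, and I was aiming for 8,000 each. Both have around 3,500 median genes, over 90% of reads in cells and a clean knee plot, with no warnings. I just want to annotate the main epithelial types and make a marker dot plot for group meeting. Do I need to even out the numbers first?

No, keep all the cells. Recovering 7,400 and 8,100 from a target of 8,000 is well within normal counting and capture variation, and your metrics look good. A dot plot shows average expression and the percentage of cells expressing each gene, so downsampling would only discard information.

Do your usual QC and doublet removal per sample, then merge, log-normalize and cluster. About 2,000 variable genes, 30 PCs and a resolution of 0.5 are sensible starting points. Integrate only if the same cell types separate by sample.

Assuming these are human, I'd plot these markers:

- AT2 cells express SFTPC, LAMP3 and ABCA3.
- AT1 cells express AGER, CAV1 and RTKN2.
- Basal cells express KRT5 and TP63.
- Secretory cells express SCGB1A1 and SCGB3A2, with MUC5AC marking goblet cells.
- Ciliated cells express FOXJ1 and TPPP3.

Add EPCAM, PTPRC, PECAM1 and COL1A2 to distinguish epithelium from immune, endothelial and stromal cells. Plot the normalized RNA values, with genes ordered by cell type so the pattern is easy to read. A little SFTPC or SCGB1A1 across every cluster is usually ambient RNA, so base each label on several markers.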